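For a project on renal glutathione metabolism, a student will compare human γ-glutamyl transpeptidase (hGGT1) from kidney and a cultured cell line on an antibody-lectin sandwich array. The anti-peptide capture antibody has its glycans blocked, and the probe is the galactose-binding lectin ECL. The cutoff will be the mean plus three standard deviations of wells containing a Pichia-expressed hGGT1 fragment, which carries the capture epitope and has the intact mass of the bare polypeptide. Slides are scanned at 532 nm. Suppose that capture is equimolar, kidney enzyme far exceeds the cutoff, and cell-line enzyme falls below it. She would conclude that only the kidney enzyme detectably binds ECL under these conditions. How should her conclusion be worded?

Your student's claim depends first on whether the cutoff represents a true absence of lectin binding. Pichia can glycosylate proteins, so a yeast product is not automatically a sugar-free control. Here, though, the fragment has the intact mass of the bare polypeptide, which answers that objection. It also carries the capture epitope, so its wells report the background of occupied antibody exposed to the probe.

A fault shared by every well would be ECL binding to the capture antibody itself. Those glycans are blocked, and any remaining signal would enter the cutoff as well as the samples. The same applies to slide fluorescence at 532 nm. Inactive lectin could produce a negative result, but hardly alongside a kidney signal far above background.

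The two enzymes have different histories, and the obvious unintended consequence would be different amounts on the spots. Equimolar capture removes that explanation, including any concern that glycans hinder access to the peptide epitope. Tissue could contribute fluorescent material or associated glycoproteins, but these would have to survive washing and be retained in quantity on an antibody-specific spot. Nothing you describe points to that. Differences in sialylation or galactosylation, whether they arose in the kidney or in culture, would explain the binding difference without contradicting it.

That leaves the reach of the sentence. ECL favours exposed galactose in N-acetyllactosamine, and sialic acid can mask it, so a negative result would not establish that the cell-line enzyme lacks galactose. Nor does falling below a cutoff mean zero binding. She claims neither, because “detectably” and “under these conditions” already set the appropriate limits.

Her conclusion can stand as she intends, and I am confident it follows from the stated results. She can write: “With equimolar capture, kidney hGGT1, but not cell-line hGGT1, showed detectable ECL binding under these assay conditions.”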